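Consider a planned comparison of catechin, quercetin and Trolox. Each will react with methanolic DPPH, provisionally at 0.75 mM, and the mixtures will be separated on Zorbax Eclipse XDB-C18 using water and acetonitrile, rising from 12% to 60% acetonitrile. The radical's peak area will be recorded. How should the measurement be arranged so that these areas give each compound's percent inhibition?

Choose the DPPH concentration only after testing DPPH alone under both the gradient and isocratic 60% acetonitrile. The reason follows from what makes up a peak.

Let C be the initial radical concentration, S the part scavenged in the vial, and k the detector response. Ideally, the control area is kC and the sample area is k(C − S), so

inhibition (%) = 100 × (1 − sample area/control area) = 100 × S/C.

However, water-rich, unbuffered gradients convert radical to DPPH-H during the run. Call that loss L₀ for the control and L₁ for the sample. The areas become k(C − L₀) and k(C − S − L₁), giving

measured inhibition (%) = 100 × (S + L₁ − L₀)/(C − L₀).

Even equal losses therefore fail to cancel. The loss varies and can claim the whole peak at 1 mM, leaving no denominator. The aim is to make it small relative to C, which leads to these steps.

1. Exclude acetic acid from the eluent, since it degrades the radical even at 2.5 mM.
2. Make the two test injections with fresh 0.75 mM DPPH at equal flow and volume. Measure radical at 517 nm and DPPH-H at 330 nm.
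3. Retain 0.75 mM if radical areas and ratios are similar. Less radical with more DPPH-H under the gradient indicates conversion, while less radical alone points towards other products, poor solubility or adsorption.
4. For conversion, inject 0.5–2.5 mM under the gradient and find where the radical/DPPH-H ratio levels off without detector saturation. With 20 µL methanolic injections on this column, expect about 2 mM, probably because excess radical swamps a limited loss.
5. First try a final concentration on the plateau, such as 2.5 mM, and repeat the comparison. A less aqueous start is also an option if resolution allows.

At 2.5 mM, pure antioxidants should read only a point or two lower from a 5% start than from 30%, although consistency does not prove absolute accuracy. Adopt the concentration that passes your comparison, and calculate inhibition from a DPPH-only control run on the same gradient.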